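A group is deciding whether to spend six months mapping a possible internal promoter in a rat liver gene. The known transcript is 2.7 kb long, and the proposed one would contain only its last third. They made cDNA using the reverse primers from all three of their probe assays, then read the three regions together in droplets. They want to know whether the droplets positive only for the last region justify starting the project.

The pooled reverse primers stand out, because they split one transcript into separate cDNAs.

**Do these droplets support a second promoter?**

They do not yet, since intact long RNA could produce them.

**What should be repeated?**

Copy high-quality RNA in bulk with SuperScript IV and one gene-specific primer just past the last amplicon, then partition below 20% occupancy. Linkage can survive this span.

**When is mapping justified?**

Proceed if 3′-only counts survive long-form knockdown and a control RNA of known integrity reads correctly. Both one-step and two-step workflows can create apparent fragments, with unexplained differences between labs.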